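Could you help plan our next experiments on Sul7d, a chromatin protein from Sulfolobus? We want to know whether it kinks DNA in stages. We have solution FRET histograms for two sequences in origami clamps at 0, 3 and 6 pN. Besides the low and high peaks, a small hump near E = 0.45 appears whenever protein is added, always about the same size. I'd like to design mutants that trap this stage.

The hump's indifference to force stands out, since tension should shift a bending equilibrium. It may be background that needs both protein and origami, which protein-free samples would miss. Before making mutants, measure both labelled sequences with Sul7d as plain duplexes, changing nothing else. If the hump vanishes there while persisting throughout your clamps, model it with one Gaussian of constant area and calculate bending as high/(high + low) from the other areas. If it remains, leave its area free and examine dye effects, rapid exchange or real staged kinking.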